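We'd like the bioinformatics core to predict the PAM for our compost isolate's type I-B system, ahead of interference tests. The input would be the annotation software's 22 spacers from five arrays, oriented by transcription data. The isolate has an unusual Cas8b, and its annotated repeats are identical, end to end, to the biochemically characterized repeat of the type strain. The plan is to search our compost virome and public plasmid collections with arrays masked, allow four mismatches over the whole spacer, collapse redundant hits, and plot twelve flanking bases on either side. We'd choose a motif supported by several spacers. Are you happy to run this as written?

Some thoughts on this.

What could make the flanks misleading? I start with the spacer boundaries. If the software assigned a repeat base to the spacer, or the reverse, every flank would shift and part of the PAM could vanish. But these repeats match a biochemically characterized repeat from end to end. That makes a systematic offset unlikely.

Could the arrays be backwards? Mixed orientations would split the motif between the two sides. The transcription data settle that, and both flanks get plotted anyway. I expect a short motif just 5′ of the protospacer, on the strand that reads like the spacer.

Does the unusual Cas8b make the type strain a poor guide? It might for the PAM itself, since Cas8b reads that sequence. But the type strain only vouches for the repeat here. The motif comes from the isolate's own spacers, and twelve bases leave room for a surprise.

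Could the hits be something other than independent targets? Related arrays would contribute repeat sequence as a false PAM, but they are masked. One abundant phage could dominate, but redundant hits are collapsed and several spacers must agree. Four mismatches in a typical spacer of about 35 bases should admit few chance matches. Escape mutants may blur the motif, though they are unlikely to agree on a false one.

Are 22 spacers enough? Perhaps only some will find targets. The compost virome improves the odds, and a shortage would be obvious in the output. The motif will also reflect acquisition preferences, which can be narrower than what interference tolerates. That still suits choosing a candidate for the planned tests.

So yes, I'm happy to run this as written. I'm fairly confident that a motif shared by several spacers will be a sound starting PAM.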